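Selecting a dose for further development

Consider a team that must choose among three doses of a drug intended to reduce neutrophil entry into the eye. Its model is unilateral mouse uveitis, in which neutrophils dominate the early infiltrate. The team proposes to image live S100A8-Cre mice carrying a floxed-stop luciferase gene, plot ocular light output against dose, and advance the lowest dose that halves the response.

Suppression can be measured only if untreated disease is visible. S100A8-Cre may give no reliable contrast between eyes in intact mice, so even an effective drug could yield a flat dose curve. LysM-Cre is the better starting choice, although its broad myeloid labeling means that neutrophil effects need cytometric confirmation.

Since the supporting evidence is sparse, first establish that vehicle-treated uveitis separates from sham and baseline. Then build the curve from (diseased eye flux − fellow eye flux) / head fur flux, all measured in one session, to allow for the high, fluctuating tissue background. Halving this index need not mean halving cell numbers.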